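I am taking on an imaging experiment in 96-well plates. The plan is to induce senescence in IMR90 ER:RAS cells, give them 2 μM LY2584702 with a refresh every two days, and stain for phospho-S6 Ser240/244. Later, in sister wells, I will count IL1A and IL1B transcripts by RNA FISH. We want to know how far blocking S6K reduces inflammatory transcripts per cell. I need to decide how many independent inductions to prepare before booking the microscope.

I should count the cytokine transcripts in a small pilot, with combined S6K1/2 knockdown beside the drug, before booking the full run. In these cells, this regimen suppresses phospho-S6 while taking only a little off IL1A and IL1B mRNA. Knockdown does more. Using a microscope won't change that biology, so sizing the run from a striking loss of staining would leave me underpowered.

I need five conditions on a matched schedule: vehicle, LY2584702, scrambled siRNA, combined S6K1/2 siRNA and 25 nM Torin1. I will fix the antibody and FISH wells on the same day, then compare the compounds with vehicle and the knockdown with scrambled siRNA. Knockdown and Torin1 are my positive controls for cytokine suppression, though Torin1 inhibits mTOR and cannot assign an effect to S6K.

The stain still tells me whether the drug is acting. I just can't rank treatments by it, especially since silencing either kinase alone reduces cytokine induction with hardly any change in phospho-S6.

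I will read the pilot in this order:

1. If drug-treated cells retain phospho-S6, I correct the dosing first.
2. If the positive controls don't reduce transcript counts, I troubleshoot them before interpreting the drug wells.
3. If drug and knockdown both clearly reduce counts, I calculate replication from the drug's measured effect.
4. If the drug dims the stain but only knockdown clearly reduces counts, I plan around a small inhibitor effect.

I expect the fourth outcome. Should we then need strong suppression through S6K, I will use the double knockdown, because any advantage of a PROTAC degrader is unproven. Otherwise, I will keep LY2584702 and book enough independent inductions to resolve the slight reduction estimated from my pilot.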